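A hasty reader, finding half the expected transfer RNA genes in a draft bacterial genome, might conclude that the strain has lost them. Many actually lie in repeats longer than the short, unpaired reads, and drop out during assembly. Deeper sequencing of the same kind doesn't restore them.

Bacteria with extreme GC content can likewise seem to lack whole gene clusters when assembly starts from short reads, possibly through library bias or collapsed repeats. Assembling long reads independently can recover them. In both cases, the method consistently omits certain sequences, and finding them takes a different route.

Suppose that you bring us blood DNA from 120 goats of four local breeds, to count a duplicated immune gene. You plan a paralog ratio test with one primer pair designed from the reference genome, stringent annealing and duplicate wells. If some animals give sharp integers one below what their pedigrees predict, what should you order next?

Your primers, like those assemblers, decide which sequences enter the tally, so extra wells would only repeat any omission. In human beta-defensin typing, a primer-site variant can hide one whole copy while leaving a perfect integer, especially in pseudogenes. We would suspect the same in your goats before blaming the pedigrees or a deletion.

Here the different route means new recognition sites. Order two more ratio tests with non-overlapping primer sites and different reference loci, preferably within functional genes. If a copy is hidden, both should read one higher. We can then amplify from outside the original sites, and clone and sequence the products, expecting the variant in about one target clone in four from a four-copy animal. Meanwhile, report a three as "3 detected, 4 not excluded".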